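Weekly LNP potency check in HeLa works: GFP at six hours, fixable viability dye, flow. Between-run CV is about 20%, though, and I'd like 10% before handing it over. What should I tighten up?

My best bet is to run a frozen reference LNP on every plate and report potency relative to it. That cancels much of the weekly variation in cells and instrument, and 10% is hard to reach on raw fluorescence. Store single-use aliquots at minus 80 °C in about 10% sucrose, having checked that they survive a thaw.

Run reference and sample as eight-point, twofold dilution series in duplicate, fit parallel curves to median GFP of all live singlets, and report the EC50 ratio. Percent positive saturates too readily. If you already do this, I'd tighten the following, in order:

- Standardize the cells. Use one bank, a narrow passage window and a counted seed, about 10,000 per 96-well plate well, 24 hours before dosing. Thaw-and-use vials are especially good for a handover.
- Fix the timing. GFP is still rising at six hours, so hold dosing to harvest within ten minutes, process wells in dosing order, and chill them promptly.
- Check the live gate. By six hours, LNPs can produce damaged HeLa cells with low forward scatter and almost no GFP, which a fixable dye may partly miss. Whether they add to your CV is uncertain, so back-gate the GFP-negative cells in old runs and see if that population tracks low results. If present, confirm it on unfixed, LNP-treated cells with propidium iodide and Annexin V, then exclude it and report its frequency separately.
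- Reserve one serum lot, because ApoE drives uptake, and keep the time that particles sit in medium constant.
- Make dilutions with transfers of at least 10 µL, and dose by encapsulated RNA measured alongside the reference, since RiboGreen error feeds straight into potency.
- Set detector gains to bead targets and lock the gates. If you fix, standardize both fixation and the delay before reading, as formaldehyde dims GFP.

To find where the effort belongs, look at your old runs first. Replicate wells differing by more than about 5 to 10% point to pipetting, harvesting or edge effects. Tight replicates with drifting beads point to the cytometer, while steady beads leave cells, timing, gating or particle storage.

If you're still above target, try reading at 20 to 24 hours, when timing matters less, or report the mean of two independent runs, which takes 14% down to about 10%. Before handover, have the new operator test the reference against itself and a 50% dilution over about six runs.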